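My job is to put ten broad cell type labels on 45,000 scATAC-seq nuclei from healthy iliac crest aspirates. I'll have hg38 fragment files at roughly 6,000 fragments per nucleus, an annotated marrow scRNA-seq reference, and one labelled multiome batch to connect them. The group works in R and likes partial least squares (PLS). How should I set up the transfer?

The thing to think about is how little I observe per object. With shallow sampling, narrow categories are mostly empty, and merging them can cancel more noise than it destroys information.

Six thousand fragments can touch only a small share of a marrow peak set. Peaks tempt me, because they keep distal enhancers and the multiome spares me from matching features to RNA. Yet I would probably be paying for detail that single nuclei barely record, and getting more wrong labels. That explanation is untested, but in this tissue gene activity scores can classify better than peaks, so I'll start with them.

I'll sum fragments over gene bodies plus 2 kb upstream, treating bridge and query identically. Then I'll code the reference labels as +1 and −1 and fit PLS on normalized RNA, starting at ten components and tuning by cross-validation. The rescaled predictions for the bridge, kept continuous, become the response for a second PLS on its gene activity. Each query nucleus gets its highest rescaled score's label. I'll compare against peaks on held-out multiome cells, remembering that this misses batch effects.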